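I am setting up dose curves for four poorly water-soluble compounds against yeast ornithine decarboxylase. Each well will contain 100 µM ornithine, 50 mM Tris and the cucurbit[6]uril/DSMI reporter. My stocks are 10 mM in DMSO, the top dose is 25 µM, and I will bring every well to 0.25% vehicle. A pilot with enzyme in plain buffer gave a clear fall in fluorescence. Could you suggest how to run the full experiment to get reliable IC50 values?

Separate the reaction from the detection. DMSO displaces DSMI from cucurbit[6]uril, leaving a signal fraction of roughly 1/(1 + DMSO%/0.056). Your wells would start at under a fifth of the pilot's brightness, and equalising the vehicle would only shrink every window equally.

1. Aim for at most 0.005% DMSO in the reading plate. This figure is not widely validated, so try zero to 0.25% against your complex, with and without saturating putrescine, and against dye alone.
2. Run the dose series without reporter. At set times, dilute aliquots at least 0.25/0.005 = 50-fold, such as 4 µL into 196 µL of reporter, and read straight away.
3. Prepare putrescine standards with the same ornithine and DMSO. Complete conversion would give only 2 µM after dilution, and initial rates will give much less. Adjust enzyme and timing first, since extra ornithine makes competitive inhibitors seem weaker. Using 10 mM Tris may widen the window if the pH holds.
4. Check that no compound dims the reporter without enzyme, then fit rates relative to vehicle against dose.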